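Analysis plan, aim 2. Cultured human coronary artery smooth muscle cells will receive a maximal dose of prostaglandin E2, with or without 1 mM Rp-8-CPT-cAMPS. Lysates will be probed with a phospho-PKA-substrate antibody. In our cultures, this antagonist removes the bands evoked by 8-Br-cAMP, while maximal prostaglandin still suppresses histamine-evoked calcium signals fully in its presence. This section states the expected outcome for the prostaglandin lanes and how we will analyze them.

The usual prediction would be an unchanged blot, since calcium suppression is unchanged, but that assigns one readout's reserve to another. Suppression may need only a small, saturated PKA pool, whereas the blot sums many pools. We therefore predict a partial loss of prostaglandin-evoked phosphorylation, with bands remaining above basal.

After normalizing for loading, we will calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist). The comparator will be 8-Br-cAMP at a dose giving similar uninhibited phosphorylation.

Reserve will be estimated separately from matched prostaglandin concentration curves for cAMP, phosphorylation and calcium suppression. For calcium, we will report the maximum and ΔpIC50 (control minus inhibited), with fold shift equal to 10^ΔpIC50, since a saturating dose could conceal a shift of a few fold.

We will confirm PKA dependence using expressed PKI and an inactive control, verifying delivery by blot. Our expectation rests on limited evidence from one cell type, so these measurements will determine how large the loss is here.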